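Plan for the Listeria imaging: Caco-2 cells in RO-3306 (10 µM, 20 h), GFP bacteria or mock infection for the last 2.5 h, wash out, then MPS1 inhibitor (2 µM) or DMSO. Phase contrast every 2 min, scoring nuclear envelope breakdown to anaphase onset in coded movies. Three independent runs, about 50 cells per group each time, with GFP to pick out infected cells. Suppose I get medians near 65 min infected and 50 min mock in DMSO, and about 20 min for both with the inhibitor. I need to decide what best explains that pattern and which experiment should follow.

The interval from nuclear envelope breakdown to anaphase includes a basal period and any extra wait imposed by the spindle assembly checkpoint. Inhibiting MPS1 removes that wait. Here it also removes the 15 min difference between infected and mock cells, which places the delay in the checkpoint-dependent part.

One concern is that 20 min is a floor that conceals a checkpoint-independent defect. However, cells must still activate the APC/C, degrade securin and cyclin B, and separate their chromatids in that time. A slowing of those steps large enough to add 15 min should leave a visible gap with 2 min frames. A small contribution could be missed, but it is unlikely to be the main cause.

A second concern is that prolonged RO-3306 arrest can itself perturb mitosis. Both groups receive the same arrest and washout, and timing starts at envelope breakdown, so a later entry into mitosis does not count towards the delay. Infection might interact with the arrest, but that would limit how widely the result applies without changing its checkpoint dependence.

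The best explanation is that infection prolongs mitosis by keeping the spindle assembly checkpoint active for longer, most likely because kinetochores take longer to attach properly. The timings alone cannot separate this from slow checkpoint silencing after normal attachment. The next experiment should therefore image chromosomes and a checkpoint marker live, for example labelled H2B with Mad1 or Mad2 in colours distinct from the bacteria, timing congression and the aligned metaphase wait separately. Include GFP-negative neighbours and some unsynchronised cells. Late alignment with persistent Mad2-positive kinetochores would indicate an attachment problem, which cold-stable microtubule staining could confirm. Normal alignment and Mad2 loss followed by a longer wait would point to slow silencing.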